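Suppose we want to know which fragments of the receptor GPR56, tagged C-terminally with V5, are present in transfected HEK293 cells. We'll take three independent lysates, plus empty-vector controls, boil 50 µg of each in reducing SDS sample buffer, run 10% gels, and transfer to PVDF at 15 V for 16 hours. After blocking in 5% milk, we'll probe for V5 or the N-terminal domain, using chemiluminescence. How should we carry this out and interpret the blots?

Imagine getting a clear N-terminal band, clean empty-vector lanes and almost no small V5 fragment. You might conclude that the C-terminal fragment is degraded, yet your controls cannot detect its loss during sample preparation.

GPR56 cleaves itself at its GAIN domain, leaving V5 on a very hydrophobic seven-transmembrane fragment. Such proteins commonly aggregate when boiled in SDS, then smear or stay in the well, while the soluble N-terminal fragment runs normally. This is likely enough to distort your answer, and all three lysates would share it. Overnight transfer is a smaller concern, since PVDF should retain this fragment at 15 V.

I would skip boiling. Lyse in detergent with protease inhibitors, then incubate in reducing sample buffer for 30 minutes at room temperature or 37 °C. Run one boiled aliquot alongside, and transfer the stacking gel too. Expect a V5 fragment at roughly 25 to 35 kDa and a broad, glycosylated N-terminal band at roughly 60 to 70 kDa. A larger discrete band recognised by both antibodies suggests uncleaved receptor. High V5 smears that increase with boiling indicate aggregation. Don't infer absence from boiled lanes, or fragment ratios from the two antibodies' intensities.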